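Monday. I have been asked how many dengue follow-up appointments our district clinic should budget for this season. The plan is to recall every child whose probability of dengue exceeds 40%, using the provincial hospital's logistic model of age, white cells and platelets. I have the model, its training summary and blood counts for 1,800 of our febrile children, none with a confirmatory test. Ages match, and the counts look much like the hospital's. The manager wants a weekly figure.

The number crossing 40% depends on probabilities that carry the hospital's prevalence, t. I need ours, π, first.

I could extract it from the scores by expectation-maximisation, but that assumes our cases and non-cases each have the same predictor distributions as theirs. Similar-looking counts don't establish that, and small site differences get magnified into large prevalence errors. Averaging the predictions may be less biased, but it leans towards t. Neither can support a budget.

So my first request is confirmatory testing of consecutive eligible children, whatever their scores. About 100 gives π within ten percentage points at 95% confidence, and 400 within five. Until then, I'll quote appointment numbers across a range of plausible prevalences.

With π measured, I'll add ln[π/(1 − π)] − ln[t/(1 − t)] to each child's log-odds. That doesn't always help, so I'll check calibration on held-out confirmed children, refit the intercept and slope if necessary, and see how many cases the 40% rule misses. Then I can count weekly recalls, remeasuring π as the season changes.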